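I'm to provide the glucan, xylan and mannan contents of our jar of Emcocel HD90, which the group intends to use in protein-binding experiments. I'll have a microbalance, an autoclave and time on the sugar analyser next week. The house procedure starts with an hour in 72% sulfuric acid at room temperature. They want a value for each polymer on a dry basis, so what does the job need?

First I need to know whether the powder all dissolves. Emcocel HD90 leaves residue after a one-hour swell, which makes glucan come out low. If I scaled the sugars to 100%, I would never see the loss. The evidence is thin, covering a single batch, so I'll test our jar with Avicel PH-101 as the control, since that hydrolyses almost completely.

1. I'll dry both powders and weigh about 5 mg of each in triplicate, recording the exact masses.
2. I'll add 50 µL of 72% sulfuric acid, wet everything fully, and swell for one hour at room temperature, mixing occasionally.
3. I'll carefully add 1.45 mL of water and autoclave at 121 °C for one hour.
4. I'll centrifuge, examine each tube for a pellet, and analyse the supernatants.
5. I'll multiply hexose masses by 0.90 and pentose masses by 0.88, add them, and compare the sum with the dry mass. Replicates can scatter by several per cent, so a small gap alone proves nothing.

If our powder resists, I'll ball-mill some and repeat everything with a four-hour swell at room temperature. I'll make both changes, because nobody knows how much each contributes. With Emcocel, the combination gives considerably more glucose while the traces of xylan and mannan stay about level. Four hours is a working value rather than an optimum, and I should still expect around 6–7% of the mass to be unaccounted for. Before attributing a gap to undissolved cellulose, I must exclude lignin, extractives, moisture and sugar degradation.

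Comparing the treatments will settle it. More glucose means the hour was insufficient, whereas less xylose or mannose means degradation. With no pellet and recovery matching Avicel's within scatter, I'll keep the house procedure. Otherwise, I'll adopt milling and four hours provided glucose rises and the other sugars survive, and I'll report the shortfall beside the three values.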